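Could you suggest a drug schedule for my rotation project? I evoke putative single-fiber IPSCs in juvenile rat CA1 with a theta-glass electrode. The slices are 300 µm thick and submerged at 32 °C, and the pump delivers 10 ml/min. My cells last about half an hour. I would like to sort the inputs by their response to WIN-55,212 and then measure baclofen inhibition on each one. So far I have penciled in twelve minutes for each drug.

These currents come from axons that differ in whether their terminals carry CB1 receptors. WIN reduces release from those that do, and the reduction is visible well before steady state. Continuing for twelve minutes probably loads the tissue with this lipophilic drug, and the poor washout would leave baclofen acting on an already suppressed synapse.

Cut WIN to 2 minutes at 1 µM, and keep your temperature and fast flow. Beforehand, record 5 minutes at 0.1 Hz with ionotropic glutamate receptors blocked. Call an input sensitive if its mean during the dip, counting failures, falls clearly below the means of baseline windows of equal length. A drop of roughly 40% is typical, though it probably understates maximal inhibition.

Allow about 5 minutes of washing. Leave out CB1 antagonists, which would keep the receptors occupied. Require a stable return to baseline, extending the wash or rejecting the cell if necessary, because this reversibility has had little independent checking.

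Then apply 10 µM baclofen for 5 minutes, averaging minutes 3-5. Finally, switch to 5 µM CGP55845, where recovery argues against rundown.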